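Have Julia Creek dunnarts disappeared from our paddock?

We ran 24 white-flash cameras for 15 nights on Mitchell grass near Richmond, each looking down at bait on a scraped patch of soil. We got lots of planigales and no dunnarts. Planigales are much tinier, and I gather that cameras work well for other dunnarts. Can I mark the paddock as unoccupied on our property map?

Mark it as inconclusive. Neither planigales nor other dunnarts tell you whether this species visits cameras. You need its own nightly detection rate, p, for that setup on occupied ground.

As rough guides, allow one detection per 2,000 camera-nights or 200 box-trap-nights. The chance of any detection is 1 − (1 − p)^n, so your 360 camera-nights gave about 16%, against over 80% for equal box trapping. Report that and arrange box trapping.

Other groups' findings are mixed, so check those rates by alternating both methods somewhere the species definitely lives.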